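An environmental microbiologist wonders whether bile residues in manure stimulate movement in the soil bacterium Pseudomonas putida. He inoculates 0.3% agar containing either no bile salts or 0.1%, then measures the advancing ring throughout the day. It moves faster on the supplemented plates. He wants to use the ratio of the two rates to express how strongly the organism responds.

Ring speed depends on motility m, growth g and gel firmness f, so v = F(m, g, f). Even 0.1% bile salts can lower f, raising v with m unchanged. The ratio therefore cannot isolate motility. Evidence for softening is sparse, so check by sinking beads in sterile gels.

Holding f constant suggests the design: grow cells with and without bile, wash gently, immediately inoculate identical bile-free plates, and compare early rates, checking growth too. However, m may revert after washing, making equality inconclusive. Filming cells in their growth broths eliminates f while preserving exposure, and deserves most weight.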